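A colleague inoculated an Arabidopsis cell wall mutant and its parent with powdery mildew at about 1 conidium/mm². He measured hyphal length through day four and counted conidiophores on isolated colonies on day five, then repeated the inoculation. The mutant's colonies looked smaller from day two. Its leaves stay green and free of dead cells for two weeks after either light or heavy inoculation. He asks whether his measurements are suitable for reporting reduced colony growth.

Data like these arise when spores land far enough apart that each colony can be traced to one conidium. Hyphal length then records early growth, and conidiophore number records that colony's reproduction.

This design can mislead when resistance accompanies yellowing or necrosis that begins days after infection. Sparse spores may postpone the response until after scoring, and such plants need a dense inoculation scored per leaf area at about a week. This mutant, however, stays green and alive even under heavy inoculum. There is no late tissue death to wait for, and the apparent difference falls within the period he measured.

His assay is appropriate, and he should analyze it as planned. He should average the colonies on each plant, treat plants as replicates, and compare genotypes within each inoculation for both hyphal length and conidiophores per colony. If the reduction holds in both runs, he can report restricted early colony growth. A heavier inoculum would merge the colonies he needs to measure.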